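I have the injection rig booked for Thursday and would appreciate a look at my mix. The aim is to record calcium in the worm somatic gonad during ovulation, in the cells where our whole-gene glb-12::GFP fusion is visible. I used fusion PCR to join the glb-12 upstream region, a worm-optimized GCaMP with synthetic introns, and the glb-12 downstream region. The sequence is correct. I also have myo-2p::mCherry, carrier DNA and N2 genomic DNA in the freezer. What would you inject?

Add the native glb-12 introns to your mix as separate PCR fragments. Your whole-gene fusion contains them, and without them those flanks will not drive somatic gonad expression. The synthetic introns in GCaMP help expression generally but cannot do that job, so you could get red pharynges and nothing to record.

Before Thursday, run three short PCRs on the N2 DNA: one across intron 1, one across introns 2 and 3, and one across intron 4. Purify the products and use each at 2–6 ng/µL, with the GCaMP cassette at 50 ng/µL and the marker at 2.5 ng/µL. Count the fragments toward total DNA when calculating carrier. Your cassette needs no rebuilding, presumably because the injected pieces join into one array.

Inject a second mix without fragments too, since the size of the improvement has not been measured. Examine at least ten animals from several lines, comparing both mixes with your whole-gene fusion. Arrays are mosaic, so record ovulations only in worms with clear GCaMP expression in the somatic gonad.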